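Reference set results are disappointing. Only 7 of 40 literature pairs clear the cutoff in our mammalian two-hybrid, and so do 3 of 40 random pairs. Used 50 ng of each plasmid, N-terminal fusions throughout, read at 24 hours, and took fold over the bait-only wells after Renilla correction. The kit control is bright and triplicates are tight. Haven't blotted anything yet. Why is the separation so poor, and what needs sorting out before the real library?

My best bet is that prey-dependent background is inflating your random pairs, while a single tag configuration misses real ones. Recovering 7 of 40 is fairly normal for one configuration, as binary assays usually detect only 20 to 30 percent of literature pairs. The three random hits are the bigger concern.

Bait-only normalization misses preys that raise the signal themselves. Run each prey against the empty DNA-binding vector and each bait against the empty activation vector, keeping total DNA constant, then score against whichever control is higher. Start with your ten hits, and check their raw Renilla today, since low values inflate ratios.

Next, swap bait and prey, and add C-terminal fusions if you can. Check that your positives are direct binders able to reach the nucleus, and use soluble domains for membrane proteins.

Poor expression comes third, since the kit control says nothing about your own fusions. Blot several failed pairs beside working ones with antibodies against the fusion domains. If they're faint, try 25, 50 and 100 ng at 24 and 48 hours.

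Before the library, expand to about 100 random pairs and set a cutoff that passes only one or two. Recovering 20 percent of positives across orientations is then enough to proceed. Otherwise, try the same set in a split luciferase assay.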